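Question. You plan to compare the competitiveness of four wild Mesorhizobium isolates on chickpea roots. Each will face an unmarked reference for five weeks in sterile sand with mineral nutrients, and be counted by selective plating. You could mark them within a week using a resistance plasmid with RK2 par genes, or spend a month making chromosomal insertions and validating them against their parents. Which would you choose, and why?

Model answer. Both methods ask a tag to represent a lineage through prolonged, unselected growth. If tagged cells bear a cost that others avoid, the tag becomes rarer for reasons unrelated to the question. Gene-edited cells can similarly lose ground after transfection, probably because they received more toxic delivery reagent than their neighbours.

A plasmid adds a ready route of escape, since daughters can fail to inherit it. Those cells would be scored as reference, understating the isolate's competitiveness. Differences among the four might then reflect plasmid stability alone.

I would choose the validated chromosomal markers. Some wild Rhizobium isolates readily lose plasmids carrying RK2 par genes, and so can look weak on selective plates. Whether these Mesorhizobium isolates do is unknown, and establishing it would use up the time saved. If the plasmid had to be used, I would grow each marked isolate alone on chickpea for five weeks, plate nonselectively, and patch at least 100 colonies onto antibiotic. Unless retention was near 100%, I would identify sensitive colonies from the mixtures by strain-specific PCR before interpreting any decline.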